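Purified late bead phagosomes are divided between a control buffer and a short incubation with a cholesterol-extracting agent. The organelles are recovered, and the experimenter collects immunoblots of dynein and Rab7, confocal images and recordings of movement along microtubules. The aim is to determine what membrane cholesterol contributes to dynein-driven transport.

Measure dynein per bead, and assess clustering and movement separately.

In the linear range, a band's intensity is I = kNa, where k is detection sensitivity, N is organelle number and a is protein per organelle. Dividing dynein by Rab7 cancels N, and dividing by the control ratio cancels the sensitivities:

Normalized signal = dynein fraction retained / Rab7 fraction retained.

Extraction tends to leave dynein but only about half the Rab7 or flotillin, producing a spurious twofold rise. Instead, equalize N using optical density at 600 nm and bead standards. Then I(treated)/I(control) gives each protein's retention directly. Check this in your preparation, since agreement between laboratories is incomplete.

Redistribution leaves a unchanged. Around a stained circumference, dispersal therefore preserves mean intensity while lowering its standard deviation. Measure both blind on at least 20 phagosomes per condition.

Movement also requires cooperation, so motile fraction and stall duration can fall at constant a. Because extraction changes both clustering and Rab7, isolating the cause requires a dispersing treatment that preserves cholesterol, Rab7 and dynein.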